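Counting bacteria in a lit reactor should tell an engineer how many a light-sensitive coating kills. The uncoated plastic, however, captures many cells, probably by adhesion, which the coated surface largely does not. Deducting that loss undervalues the coating.

Extracting crushed rock should tell a geologist how much new mineral has formed. But the starting rock can give the larger yield, probably from surfaces exposed by grinding, so deducting it hides new growth. Both controls generate a signal that gets charged against the treatment.

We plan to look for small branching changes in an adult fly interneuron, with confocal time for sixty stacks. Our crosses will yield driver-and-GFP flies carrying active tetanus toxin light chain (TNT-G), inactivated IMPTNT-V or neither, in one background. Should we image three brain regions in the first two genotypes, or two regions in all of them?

The first option measures everything from a control that is itself an intervention, so any push it gives in the treatment's direction is lost. IMPTNT-V takes the position of the bare plastic and starting rock, and could make a subtle phenotype look absent in every region. Even so, it shares something with the treatment that needs controlling, namely transgene expression, so it must stay.

Choose the second option. IMPTNT-V can slightly alter branching and may not be fully inactive. With evidence from just one cell type, its shift has to be measured locally.

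1. Image two regions in ten flies of each genotype, including reporter-only.
2. For each region, subtract the reporter-only mean from each toxin line's mean.
3. Subtract IMPTNT-V from TNT-G too, and give confidence intervals for all three differences.
4. If IMPTNT-V is intermediate, note that this last difference may underestimate the effect.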